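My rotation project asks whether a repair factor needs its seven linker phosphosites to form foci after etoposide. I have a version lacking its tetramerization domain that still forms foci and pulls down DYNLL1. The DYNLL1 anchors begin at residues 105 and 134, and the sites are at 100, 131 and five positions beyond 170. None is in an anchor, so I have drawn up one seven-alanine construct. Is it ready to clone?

Not yet. DYNLL1 also grips residues upstream of each anchor, so alanines at 100 and 131 could each loosen binding and together abolish foci, regardless of phosphorylation. Leave 100–109 and 129–138 untouched and mutate the five distant sites. Then make separate mutants of 100, 131 and both. In your tetramerization-deficient version, compare foci and quantified binding with the parent and an anchor-disabled control. If both fall, do not yet blame phosphorylation. Evidence for this effect is limited, so check whether unphosphorylated mutant fragments also bind more weakly than wild type.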